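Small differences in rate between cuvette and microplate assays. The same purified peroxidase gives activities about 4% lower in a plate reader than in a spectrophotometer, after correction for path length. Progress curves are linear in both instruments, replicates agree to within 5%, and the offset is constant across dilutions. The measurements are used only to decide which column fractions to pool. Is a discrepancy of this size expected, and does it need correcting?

Yes, a 4% difference is expected, and it does not need correcting. Pooling depends on the activity of each fraction relative to its neighbours, so a constant proportional offset leaves both the peak shape and your cut points unchanged. Linear progress curves and agreement across dilutions indicate that both assays are working properly.

Small offsets like this commonly come from the meniscus making the path length correction imperfect, a slight temperature difference, or differences in optical bandwidth and pipette calibration. There is no need to find out which applies here.

For the next column, I would do the following:

1. Assay all the fractions in the plate reader, using one reaction mix and a buffer blank. Start the reactions with peroxide from a multichannel pipette so that the timing is consistent.
2. Dilute and repeat any peak fractions whose curves bend, since these will otherwise read too low.
3. Pool fractions above roughly 10 to 20% of peak activity, cutting more tightly if a gel or the ratio of Soret absorbance to A280 shows contaminants on a shoulder. Keep the side fractions until you have checked the pool.

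If you later calculate recovery or report a specific activity, measure the load and the pool on the same instrument and state which one you used.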